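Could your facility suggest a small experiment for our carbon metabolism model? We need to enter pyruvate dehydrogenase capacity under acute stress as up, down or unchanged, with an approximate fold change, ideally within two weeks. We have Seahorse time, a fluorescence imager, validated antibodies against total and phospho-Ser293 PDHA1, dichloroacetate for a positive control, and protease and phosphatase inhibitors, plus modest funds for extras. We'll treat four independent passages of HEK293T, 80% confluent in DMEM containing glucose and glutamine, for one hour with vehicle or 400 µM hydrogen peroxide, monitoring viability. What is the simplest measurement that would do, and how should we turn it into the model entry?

The antibodies make a phospho-Ser293 blot the obvious choice, since phosphorylation there inhibits pyruvate dehydrogenase. Converting that signal into capacity, however, assumes that phosphorylation is the only thing changing. Peroxide can oxidize the complex's lipoyl groups and thiols, and it can also inhibit the kinases that phosphorylate it. Ser293 phosphorylation could therefore fall, suggesting activation, while catalytic capacity also falls, an effect seen in some laboratories but not in others. The model would risk receiving the wrong sign, and neither a good dichloroacetate response nor normal viability would reveal it.

Seahorse would not resolve this. The cells can oxidize glutamine, and peroxide can affect glycolysis, aconitase and NAD availability, so altered respiration cannot be assigned to this enzyme. Measuring activity in extracts with supplied substrates and cofactors avoids those ambiguities. An immunocapture microplate kit following pyruvate-dependent NADH formation should fit modest funds and, with prompt delivery, two weeks. It needs only access to an ordinary absorbance plate reader.

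The remaining risk is losing the treated state during extraction. Wash off the peroxide and prepare extracts cold and promptly, with protease inhibitors, fluoride to restrain the phosphatases and apyrase to remove the kinases' ATP. Also omit added reducing agents from lysis, and any activating phosphatase step, since these could erase the effect. Some reversible oxidation may still be lost, so the result estimates the capacity that survives extraction.

Run the activity assay on vehicle and peroxide samples from all four passages, with dichloroacetate-treated cells as the positive control and equal protein loaded within the linear range. Divide each background-subtracted peroxide rate by its paired vehicle rate, then calculate the geometric mean and a 95% confidence interval from the four log ratios.

Enter up or down if the interval excludes one, multiplying baseline capacity by the mean ratio. Enter unchanged if it includes one and lies within the model's tolerance, for example 0.8 to 1.25. A wider interval spanning one warrants only a provisional unchanged entry carrying that range. The activity ratio alone supplies the number, and no blot is required.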